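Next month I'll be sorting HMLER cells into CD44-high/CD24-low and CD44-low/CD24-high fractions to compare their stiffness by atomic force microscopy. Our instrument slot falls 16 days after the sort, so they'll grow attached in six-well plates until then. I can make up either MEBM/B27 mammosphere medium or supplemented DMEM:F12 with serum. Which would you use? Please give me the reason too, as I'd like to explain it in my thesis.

Your stiffness readings will come from whichever cells survive and multiply over those 16 days, and the medium shapes that population. In mammosphere medium, attached stem-like cultures become mixed with epithelial cells within two weeks, and non-stem cells die. In complete medium, both keep their phenotypes for about a month.

Why this happens is poorly understood. The responsible ingredient is unknown, as the recipes differ in much more than serum. The epithelial cells may be differentiated stem-like cells, or descendants of rare cells carried through the sort, so present both as possibilities.

Evidence is limited and labs' results differ, so rehearse first. Sort to high purity (above 99.5% works), grow both fractions attached in each medium for 14 days, and compare survival, shape and CD44/CD24 with the fresh cells. Recheck markers against parental cells on microscopy day. If neither medium preserves both fractions, move the sort to just before your slot.

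Provided it passes, use DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin.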